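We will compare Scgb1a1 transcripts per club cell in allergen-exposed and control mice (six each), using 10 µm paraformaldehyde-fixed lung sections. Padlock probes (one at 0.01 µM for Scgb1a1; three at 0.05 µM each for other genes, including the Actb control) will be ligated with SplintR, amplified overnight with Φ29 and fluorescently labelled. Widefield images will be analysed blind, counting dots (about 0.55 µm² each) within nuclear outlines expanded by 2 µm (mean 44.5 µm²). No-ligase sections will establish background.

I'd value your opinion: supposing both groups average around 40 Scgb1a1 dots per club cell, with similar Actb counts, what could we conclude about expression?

My first thought is to check how much room those dots have. Forty dots at 0.55 µm² occupy 22 µm², about half of the 44.5 µm² outline. Each is about 0.84 µm across, and their average spacing would be only about 1 µm. Widefield imaging also superimposes signal from much of the section's depth.

Could merging be large enough to matter? If I scatter dots randomly at that density, roughly 85% touch or overlap another. Software can split some, but I would expect 40 to be near the practical counting ceiling, where even a twofold change in products might barely move the count. Using one dilute probe helps, but Scgb1a1 is exceptionally abundant in club cells, and the observed density shows that the dilution has not gone far enough.

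I don't get reassurance from the controls on this point. Actb can be comfortably countable while Scgb1a1 saturates, and no-ligase sections only measure background. Blinding cannot separate merged dots either.

So I would conclude that club cells express Scgb1a1 strongly in both groups, but I could not conclude that expression is unchanged. The similar counts probably reflect saturation and could conceal a substantial difference, including an allergen-induced fall. I would dilute the Scgb1a1 probe further, or mix it with a non-ligatable competitor, aiming for roughly 5 to 10 dots per cell, and confirm in both groups that counts scale with the active probe fraction. Integrated fluorescence in unsaturated images offers a quick check, and qPCR on sorted club cells an independent one.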